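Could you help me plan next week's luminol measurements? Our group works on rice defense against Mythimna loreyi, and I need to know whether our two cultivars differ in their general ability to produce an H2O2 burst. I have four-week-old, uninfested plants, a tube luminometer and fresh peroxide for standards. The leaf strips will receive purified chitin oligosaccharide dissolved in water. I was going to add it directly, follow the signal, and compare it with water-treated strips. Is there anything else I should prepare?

Your direct approach is appropriate. Luminol measurements in armyworm projects go wrong when crude oral secretions enter the sample, because they suppress the light and can mask a leaf's response. Those secretions need dialysis before use on strips. Your strips receive only purified chitin oligosaccharide in water, so that source of interference is absent and you can run the usual assay.

1. Choose leaves of the same age and position from several plants of each cultivar. Cut strips of equal size and put the same amount of tissue in each vessel.
2. Float the strips on water overnight so that the response to cutting subsides. Replace the water gently, using the same volume throughout.
3. Assign strips from every plant to both elicitor and water treatments. Treat the plant as the biological replicate.
4. Prepare fresh H2O2 standards and a blank in the assay solution, covering the range you need to read.
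5. Measure each vessel before treatment. Then add the chitin solution at your established working concentration, or an equal volume of water.
6. Sample several times during the first hour, since responses to chitin begin quickly, and continue until the signal declines. Keep the delay between mixing with reagent and reading constant, and alternate between cultivars.
7. Convert light to H2O2 concentration and subtract each vessel's starting value. For each plant, calculate the induced response as the change with chitin minus the change with water.
8. Plot both time courses with the variation among plants, and compare a summary chosen in advance, such as the area under the curve.

You can interpret a reproducible difference in the ordinary way, as a difference in peroxide accumulation. Describe it as a response to chitin, since the cultivars might rank differently with another stimulus.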